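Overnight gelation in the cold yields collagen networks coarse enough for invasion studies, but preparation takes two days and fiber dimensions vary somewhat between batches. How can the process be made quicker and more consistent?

Try crowding with 8 kDa polyethylene glycol (PEG), which gives long, thick bundles in one hour at 37 °C. Mix neutralized, double-strength collagen 1:1 with PEG in PBS, set, then wash twice with PBS. Pilot around 200 mg/mL final PEG (roughly 100% volume occupancy). Bundling stiffens gels and may not improve reproducibility, so compare several batches with your overnight gels.

Alternatively, gel at 20 to 22 °C for one to two hours, then at 37 °C for 30 minutes. Early assembly largely sets architecture, so pilot 16, 19 and 22 °C, warming only once cloudiness plateaus.

For consistency, use a pre-equilibrated metal block and one collagen lot, and fix the concentration, gel volume and time from neutralization to casting. Premix a large batch of HEPES-buffered neutralizing solution, since small pH differences change fiber size.

If the network remains too fine, lower the pH toward 7.0, or reduce collagen to about 1.5 mg/mL for larger pores, accepting a softer gel. Check one gel per batch by confocal reflectance, including pore size, which strongly limits invasion.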